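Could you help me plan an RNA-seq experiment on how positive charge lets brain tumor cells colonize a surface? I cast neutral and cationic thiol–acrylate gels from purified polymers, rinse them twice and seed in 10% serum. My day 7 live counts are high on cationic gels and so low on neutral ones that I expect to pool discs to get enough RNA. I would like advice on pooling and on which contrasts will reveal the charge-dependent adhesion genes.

First check that the difference belongs to charge. Briefly rinsed gels can suppress colonization, probably through leachable residues, and strong charge can hide that. Your gene list could therefore describe a response to residues. The evidence comes from a single system and the mechanism is unconfirmed, so run a pilot.

1. Dialyze cured gels of both types for several days against excess water, renewed daily. Follow with one hour in 70% ethanol.
2. Prepare rinse-only and ethanol-only gels for the same seeding day. Wash everything three times in sterile PBS and equilibrate for an hour in 37°C medium.
3. Count live cells after a few hours and on days 3 and 7. Compare cationic-to-neutral ratios, and test the charge-by-purification interaction with a two-way ANOVA on biological replicates.
4. Lengthen dialysis until neutral counts level off, then remeasure stiffness and swelling.

If neutral gels recover fully, you may not need pooling, and there is no charge requirement to explain. If a gap persists, sequence dialyzed cationic against dialyzed neutral cultures, pooling only within biological replicates.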